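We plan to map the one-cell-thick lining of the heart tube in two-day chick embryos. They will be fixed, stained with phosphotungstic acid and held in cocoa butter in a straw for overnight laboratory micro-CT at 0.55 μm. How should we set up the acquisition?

A slice combines projections taken hours apart, so any movement smears a thin lining. Drift correction removes whole-image shifts but cannot undo deformation, which must be limited at the specimen. Wrapping the straw can reduce blur and collapse and strengthen the lining's signal, probably by reflecting the source's heat, although some shrinkage and lumen collapse remain.

Use three layers of aluminised Mylar, about 120 μm in total, together with drift correction. Since the film filters X-rays, set the exposure after wrapping. Compare wrapped and bare spares in both orders, and keep the wrap if it wins both.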